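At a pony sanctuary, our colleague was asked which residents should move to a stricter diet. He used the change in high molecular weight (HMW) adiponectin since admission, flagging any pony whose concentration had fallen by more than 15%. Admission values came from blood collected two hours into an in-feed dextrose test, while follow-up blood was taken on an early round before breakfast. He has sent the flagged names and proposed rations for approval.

These flags could put ponies on tighter rations when their resting concentrations have not fallen at all. A dextrose meal tends to add roughly 20–50% to HMW adiponectin within two hours. Going from that raised value to an unchanged resting one would look like a drop of about a sixth to a third, which exceeds his threshold. Steady total adiponectin would not rule this out, because the total hardly moves during the test.

He should retrieve the admission plasma drawn for baseline insulin and measure HMW adiponectin in it. After checking that hay and concentrates were withheld for at least three hours on both occasions, he can recalculate each percentage change as 100 × (resting follow-up − resting admission) / resting admission.

Moving the threshold will not work, since some ponies show no meal response and others a large one. Where the earlier tube is missing, he should record the change as undetermined and treat the follow-up as a new baseline. Meanwhile, those ponies' rations should rest on body condition, insulin results and veterinary assessment.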